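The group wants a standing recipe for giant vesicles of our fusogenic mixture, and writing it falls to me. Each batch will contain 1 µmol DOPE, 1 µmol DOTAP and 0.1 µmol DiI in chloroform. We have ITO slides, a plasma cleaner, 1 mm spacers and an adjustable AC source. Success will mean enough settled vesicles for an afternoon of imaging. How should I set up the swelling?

Working out the fractions, I get almost 5 mol% DiI, far more than a trace. I should treat this as a three-component material. Anything so plentiful can change the shapes that its neighbours assemble into, and the rule about swelling above the melting temperature quietly assumes that those shapes are separate, stacked sheets.

For DOPE/DOTAP alone the assumption holds over a wide range. With this much dye it holds in the cold, but connections between the sheets can form by room temperature and are plentiful at 37 °C. They probably prevent vesicles from lifting off. A recipe written for the bench would fail for everyone who used it, and we would be tempted to blame the DOTAP's charge, although plasma and a stronger field do not rescue it alone.

The first line of my recipe will therefore say to swell at 3 ± 1 °C, so that the dyed mixture is lamellar as well as fluid. I will spread about 15 µL at 1 mg/mL on nitrogen-plasma-cleaned slides, dry for 15 minutes under vacuum, and swell in 150 mM sucrose for three hours. The amplitude has to be found on our own rig, by climbing from the DOPC setting with the chamber cold. I will choose it from the size and number of vesicles settled after 30 minutes in matched glucose.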